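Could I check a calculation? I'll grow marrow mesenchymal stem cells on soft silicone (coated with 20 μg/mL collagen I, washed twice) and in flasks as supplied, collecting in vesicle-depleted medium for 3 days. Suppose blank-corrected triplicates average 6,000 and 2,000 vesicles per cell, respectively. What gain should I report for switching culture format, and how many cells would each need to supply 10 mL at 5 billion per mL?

Both figures are blank-corrected, expressed per cell and collected over the same three days, so they can be divided directly: 6,000 over 2,000 is 3.

I do notice that only the silicone gets collagen, and collagen could itself influence secretion. Would that change your number? It would matter if you were claiming that softness caused the increase, because coating and stiffness change together. But you are asking about switching culture format, and the coating is part of the format you would switch to. Whatever it contributes belongs in the gain, and flasks as supplied are the right comparison.

For the supply, 10 mL at 5 billion per mL is 50 billion vesicles. On silicone, 50 billion divided by 6,000 is about 8.3 million cells. In flasks, 50 billion divided by 2,000 is 25 million. As a check, the cell requirements differ by the same factor of three. These figures use your yields as measured, so they apply at whichever stage of collection or purification you counted the vesicles.

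Report a threefold yield per cell, which is a 200% increase, for collagen-coated soft silicone over standard flasks. For one three-day collection, you need about 8.3 million cells on silicone or 25 million in flasks.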